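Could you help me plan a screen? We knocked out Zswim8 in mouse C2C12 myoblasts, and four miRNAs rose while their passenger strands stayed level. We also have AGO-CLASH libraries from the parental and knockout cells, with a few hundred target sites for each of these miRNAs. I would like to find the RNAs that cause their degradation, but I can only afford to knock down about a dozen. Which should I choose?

Choose by the strength of 3′ pairing, and let chimeras establish only that a site is bound. Degradation usually needs extensive 3′ pairing, whereas counts reflect expression, binding and ligation, so your busiest sites are probably ordinary targets.

Extend each peak about 10 nucleotides upstream and predict the duplex. Keep UTR and noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after the seed, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Run RNAhybrid with the miRNA's 3′ region alone, and take the three expressed sites with the most negative energies for each miRNA.

In CRISPR interference, require two guides to raise the miRNA but not its passenger. Knockdown hits can mislead, so delete each site, with and without ZSWIM8. If ZSWIM8 loss still raises the miRNA, suspect a second trigger.

Expect few successes. Results are mixed between labs, so check that known triggers rank high in your data before ordering guides.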